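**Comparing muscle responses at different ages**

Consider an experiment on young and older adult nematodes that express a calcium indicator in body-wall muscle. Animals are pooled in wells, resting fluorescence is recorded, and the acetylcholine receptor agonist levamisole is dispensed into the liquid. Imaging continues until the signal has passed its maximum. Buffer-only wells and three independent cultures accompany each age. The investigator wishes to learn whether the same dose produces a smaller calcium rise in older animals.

Peak ΔF/F₀ is the appropriate measure. It can mislead when muscle calcium is used to judge release from stimulated neurons, since vesicle-loading or priming defects may preserve the peak and emerge only as faster fading of the normalised signal over about two minutes. Here the agonist acts directly on muscle receptors, bypassing vesicle supply, and response size is itself the question. Subtract the buffer-only response, take each well's maximum (F − F₀)/F₀, and compare ages across independent cultures. Any difference describes the whole animal's response to that dose, including drug uptake.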